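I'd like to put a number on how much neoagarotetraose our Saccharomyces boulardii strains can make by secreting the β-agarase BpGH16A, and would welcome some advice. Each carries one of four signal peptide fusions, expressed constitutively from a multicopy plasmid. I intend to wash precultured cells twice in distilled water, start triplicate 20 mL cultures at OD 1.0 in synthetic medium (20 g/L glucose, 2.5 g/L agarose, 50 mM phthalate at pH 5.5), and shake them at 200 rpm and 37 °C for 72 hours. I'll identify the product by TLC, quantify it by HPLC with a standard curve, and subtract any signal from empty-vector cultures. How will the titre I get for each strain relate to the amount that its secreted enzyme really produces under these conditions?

My first thought is to follow the product and see whether anything removes it. Agarose is far too large to enter yeast, so cleavage happens outside the cells. S. boulardii lacks the enzymes to break down neoagarotetraose, and the sugar should be stable at 37 °C and mildly acidic pH. What is made should therefore stay in the medium.

I do wonder whether lysed cells could release enzyme that was never secreted, since the empty vector would not correct for that. For it to matter, though, the spilled activity would have to rival what living cells export over three days. I would roughly expect only a few percent of these cells to lyse, given that this yeast grows well at 37 °C, the medium is buffered, and its wall easily withstands water washes. Those cells would release only part of their retained enzyme, mostly late in the culture. That might account for a trace of product from a very poor secretor, but hardly for a substantial titre.

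Then I think about the substrate running out. Hydrolysis adds little mass, so 2.5 g/L agarose can give at most about 2.6 g/L product, and somewhat less in practice because other oligosaccharides remain. Two good strains could converge near that ceiling despite secreting different amounts of enzyme. That would limit a ranking of secretion rates, but each titre would still correctly report what was made.

So I expect your blank-subtracted titre to match the amount each strain's secreted enzyme really produces, within ordinary HPLC error. I would go ahead, heating the clarified samples promptly so that digestion stops at collection. If several strains approach the ceiling, an earlier sample will help separate the signal peptides.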